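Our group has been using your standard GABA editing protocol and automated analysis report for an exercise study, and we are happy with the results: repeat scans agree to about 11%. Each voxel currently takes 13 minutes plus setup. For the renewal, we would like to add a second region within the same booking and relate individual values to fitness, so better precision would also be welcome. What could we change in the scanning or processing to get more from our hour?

I would shorten each acquisition to about 8 to 10 minutes and seek better precision from placement and processing. Your 11% is normal for GABA editing, and some of it comes from repositioning, drift and fitting, which longer averaging won't fix.

Test this on your existing repeat scans first. Reprocess the first 6, 8 and 10 minutes of the raw transients and plot repeatability against duration. If noise were the only limit, 11% would become 14% at 8 minutes. If it barely moves, you can shorten safely, and you have a figure for the renewal.

Then I would make these changes:

- Use automated voxel placement from the structural scan, or fixed landmarks and saved screenshots, to save setup time and sample consistent tissue.
- Keep voxels near 27 mL where anatomy allows, since losing 30% of the volume takes twice the time to recover.
- Scan before any fMRI or diffusion, which cause frequency drift, and enable real-time frequency correction if available.
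- Compare the standard report with robust spectral registration and basis-set fitting in Osprey, which costs no scanner time. Include a 3.0 ppm macromolecule component and keep the baseline stiff. Don't switch just for a smaller residual, which can mean the fit has absorbed an unrelated feature at 3.2 ppm.
- Collect a short water reference for each voxel and correct for grey matter, white matter and CSF, since tissue composition may itself vary with fitness.

Allow 10 minutes for settling in, 6 for the localiser and structural scan, and 14 per region including shimming and water reference. That totals 44 minutes, leaving room for a repeat. If the second region is small or hard to shim, give it the full 13 minutes. Simultaneous dual-voxel editing is an alternative when time is tighter, but needs a specialist sequence and compromises the shim.

For the fitness question, calculate the intraclass correlation from your repeats, because what matters is error relative to the spread between people. If it is 0.5, averaging two visits raises it to about 0.67. Keep time of day consistent and ask participants to avoid hard exercise for 24 hours beforehand.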